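Even with calcium removed, the tiny spontaneous signals at hyperexcitable fly synapses stay too large. Each is supposed to represent one vesicle of transmitter, but probably some represent several. Using their mean as the unit undercounts vesicles, and the median is inflated too.

Similarly, purifying gene delivery particles doesn't guarantee single ones. They can cluster in ordinary buffer, probably because serum proteins that kept them apart are gone, and light scattering then sizes the clusters. In both cases, a preparation that looks elementary still contains multiples.

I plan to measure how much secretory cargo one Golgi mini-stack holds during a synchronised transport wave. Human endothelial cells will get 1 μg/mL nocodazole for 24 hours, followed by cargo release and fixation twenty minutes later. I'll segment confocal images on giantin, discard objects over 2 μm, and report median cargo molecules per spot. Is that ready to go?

I'm trusting dispersal to deliver singles, as others trust calcium removal or purification. Any paired stacks would pass my filter, and the median could land among singles, among pairs or between them, exaggerating the load.

Nocodazole can leave about half the objects as dimers, roughly 1.2 μm long. That isn't a universal finding, so I'll check some by super-resolution imaging. I'll assign one stack per 0.6 μm of deconvolved length, rounding to at least one, and see whether dimers carry double the cargo. If not, I'll report the classes separately. Otherwise, summed cargo divided by summed stacks replaces my median.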